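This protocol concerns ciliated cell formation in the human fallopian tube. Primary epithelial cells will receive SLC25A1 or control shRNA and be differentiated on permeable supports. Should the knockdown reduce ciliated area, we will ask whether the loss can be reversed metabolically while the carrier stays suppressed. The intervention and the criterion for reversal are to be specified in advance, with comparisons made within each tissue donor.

Most investigators would first try ACSS2 overexpression with acetate and look for more acetyl-CoA. In human airway basal cells, ACSS2 does increase that total, but the treatment aggravates the ciliation defect of SLC25A1 knockdown. Expressing the citrate importer SLC13A5 and adding citrate partly corrects it.

Because these effects are unproven in tubal cells, we will begin with SLC13A5 plus citrate and test for a rise in intracellular citrate. Untreated and importer-only knockdowns will serve as comparators. Regardless of acetyl-CoA, reversal will be declared only if ciliated area and FOXJ1 mRNA both improve once control cultures have ciliated, with partial gains accepted.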